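How can an overactive protein look normal? Kidney cells lacking Rac1 have too much activity of the contraction regulator RhoA in G2, the phase just before division. An ordinary culture contains mostly cells in other phases, so its extract hides the excess. Any summary of a mixed population can similarly conceal what one subgroup does.

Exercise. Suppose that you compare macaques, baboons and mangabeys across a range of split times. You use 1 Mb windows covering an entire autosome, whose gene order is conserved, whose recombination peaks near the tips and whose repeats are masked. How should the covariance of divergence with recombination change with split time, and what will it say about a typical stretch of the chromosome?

Solution. The calculation treats unlike regions as one population, so the behaviour of one group can be lost in that of another. The chromosome is the mixed culture, and its interior is the G2 fraction. However, cells in other phases only dilute a difference, whereas tips that both recombine and diverge quickly contribute a positive covariance of their own.

The total may therefore rise with split time while misdescribing most windows. In great apes, the middle half can show a negative, declining covariance beneath a positive, rising total, perhaps reflecting more efficient purifying selection. Findings differ between labs, and for monkeys this is only a suspicion.

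To settle it, plot divergence along the chromosome. If the tips curve further upward at deeper splits, recalculate using the middle half, and try several nearby boundaries. Plot interior and whole-chromosome covariances separately against split time. A real reversal should leave the interior negative and falling at each boundary.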